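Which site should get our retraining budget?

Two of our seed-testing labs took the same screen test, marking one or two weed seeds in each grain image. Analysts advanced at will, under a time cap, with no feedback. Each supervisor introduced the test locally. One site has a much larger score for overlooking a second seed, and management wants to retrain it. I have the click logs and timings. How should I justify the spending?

First ask both supervisors exactly what they said. Analysts who heard "every image has a weed seed" will resist leaving before finding one. Their single-seed accuracy goes up, their success on pairs stays about the same, and your score makes them look worse.

Split each analyst's score into its ingredients: P(obvious seed alone) × P(subtle seed alone) − P(both seeds). Compare the sites on each. If they find pairs equally often and only the product differs, you have not shown poorer second-seed detection.

Next, compare total time on single-seed hits and misses, assigning timeouts the full cap. Misses that run much longer, together with extra false marks, point to an inflated baseline. There is no established correction to subtract, since evidence about the size is sparse.

If the briefings differed, retest with fresh matched images and one script: "Samples may be clean or contain up to two weed seeds." Include clean samples and accept unmarked submissions. Only retain a guarantee if the real job provides one. Base the budget on that retest, showing management the script and the separate accuracies.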